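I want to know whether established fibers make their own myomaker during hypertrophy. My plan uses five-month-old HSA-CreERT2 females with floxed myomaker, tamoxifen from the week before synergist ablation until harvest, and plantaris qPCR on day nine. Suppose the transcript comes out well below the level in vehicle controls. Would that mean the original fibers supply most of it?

I couldn't conclude that. Here, myomaker mRNA falls under continued tamoxifen but holds up when treatment stops before surgery. I would probably be deleting it in satellite-derived nuclei, though the extra dose could also matter. Labs get differing results, so I need both schedules in my mice at equal total doses, plus vehicle, with deletion PCR on fibers and sorted, unfused myogenic cells, including differentiating ones. I'll try ending tamoxifen before surgery first, verify fiber deletion, and measure what fusion restores before assigning the transcript a source.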